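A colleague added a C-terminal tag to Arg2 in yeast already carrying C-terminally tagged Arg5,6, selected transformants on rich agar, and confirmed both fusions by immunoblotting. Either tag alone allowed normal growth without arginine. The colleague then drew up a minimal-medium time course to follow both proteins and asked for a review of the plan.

Most people would first check the architecture: Arg5,6 is cleaved, its tag stays with the reductase, and Arg2 binds the kinase. That reasoning cannot clear tags within an enzyme assembly, and these two can together cause arginine auxotrophy.

The plan needs a spotting test of washed untagged, single-tagged and double-tagged cells on minimal agar with and without 1 mM arginine. If the double alone requires arginine, follow each protein in its own single-tagged strain. Any approval covers only the genotype tested, because a mutation can rescue one pair and compromise another.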